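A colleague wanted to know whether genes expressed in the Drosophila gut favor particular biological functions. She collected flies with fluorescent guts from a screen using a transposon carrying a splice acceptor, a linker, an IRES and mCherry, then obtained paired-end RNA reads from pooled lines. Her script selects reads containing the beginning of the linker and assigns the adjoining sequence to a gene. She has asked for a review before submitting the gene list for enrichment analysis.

Searching beside the designed acceptor is the usual approach, but it can only find transcripts that spliced as planned. If a cryptic acceptor near mCherry is used, the linker and IRES leave with the intron. Those flies may fluoresce well, yet their genes drop off the list. Any hits that remain look reassuring even if they are minority isoforms, and the enrichment test inherits that selection.

The essential change is to search within mCherry, which every fluorescence-producing message must contain. She should rebuild the list as follows.

1. Take enough bases from the start of the coding sequence to have no match in the fly genome. Check that other fluorescent markers in the stocks do not share them, and extend or shift the query if they do.
2. Search the raw reads in both orientations, keeping pairs whose mate also matches mCherry.
3. Orient each hit and compare it with the cassette, moving upstream until agreement ends. This is the candidate junction, wherever the plasmid map puts the acceptor.
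4. Remove all retained cassette bases and align the host portion. If these portions are too short to place, obtain longer reads from smaller pools.
5. Require an AG immediately before the junction in the cassette, and a splice donor on the host side.
6. Assign genes with care, because an unannotated untranslated exon may sit tens of kilobases ahead of its coding region.
7. Use genomic flanking PCR to verify that each insertion is downstream of its donor and faces the right way.
8. See whether independent lines share an acceptor, and inspect coverage along the cassette. Low IRES coverage supports bypass but does not measure its frequency, since region length and RNA structure also affect counts.

How widely such bypass occurs is unknown, and her own junction reads will show whether it happens here. She can then run the enrichment analysis on the verified genes.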